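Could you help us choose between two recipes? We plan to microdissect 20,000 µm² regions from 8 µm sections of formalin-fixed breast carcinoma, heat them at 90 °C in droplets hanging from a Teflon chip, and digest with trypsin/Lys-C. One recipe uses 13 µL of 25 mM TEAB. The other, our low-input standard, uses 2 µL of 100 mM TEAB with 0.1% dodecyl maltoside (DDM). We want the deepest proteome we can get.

Your standard recipe guards against protein sticking to vessel walls, and you would be taking it somewhere with hardly any wall. When a safeguard outlives the problem it was meant for, its benefit shrinks while any side effects remain.

Here the safeguard is DDM, and a small patch of Teflon probably adsorbs little protein anyway. You might still expect a trace to help, but in this format identifications can be highest with none and fall as the dose rises. Even 0.02% can reduce the total. Nobody knows why. Detergent does weaken the surface tension holding the drop, yet it can also hurt when added after heating, so unstable hot droplets are unlikely to be the whole story. With your standard recipe, you could lose depth and blame the fixation.

I would take the first recipe. Cover each region with 13 µL of plain 25 mM TEAB, which is also a better starting strength than 100 mM. Invert the chip over a prechilled 96-well plate, heat for 40 minutes with the block lid off, and cool for five before adding enzyme.

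Results elsewhere are mixed, so confirm the choice on spare tissue. Hold volume and buffer constant, and compare 0, 0.02% and 0.1% DDM on at least five matched regions each. Search the conditions separately, and stay detergent-free unless DDM clearly wins.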